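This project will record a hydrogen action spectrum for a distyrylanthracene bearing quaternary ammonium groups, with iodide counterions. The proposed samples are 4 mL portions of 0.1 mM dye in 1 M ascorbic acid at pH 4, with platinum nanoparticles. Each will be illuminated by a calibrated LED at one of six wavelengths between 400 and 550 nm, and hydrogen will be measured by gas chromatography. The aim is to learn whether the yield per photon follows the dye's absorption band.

An action spectrum reports on the species that drives the reaction, and for at least one cationic distyrylanthracene iodide that species is the aggregate. At 0.1 mM in 1 M ascorbic acid, that dye stays in solution and evolves no detectable hydrogen. Relying on the donor to precipitate our compound could therefore give a blank at every wavelength.

**Preparation.** We will first make two 4 mL samples with the planned dye and donor concentrations and about 8 µM platinum as 3 nm particles. One will include 100 µL of 1 M sodium iodide, giving 25 mM, and the other 100 µL of water. Both will be mixed rapidly and left unheated, since annealing at 95 °C with overnight cooling lowers the known dye's output about tenfold.

**Qualification.** We will compare scattering and glow under ultraviolet light, then purge with nitrogen and measure hydrogen while stirring under white light at 100 mW/cm². Iodide will be retained if it raises activity and dropped otherwise. Should we be left with a dim, clear mixture, we will explore hexafluorophosphate, concentrated sodium chloride or a higher dye loading, whose value for hydrogen production has yet to be shown.

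**Measurement.** Each wavelength will receive fresh triplicates of the chosen formulation, matched in age and run in random order. We will measure incident power at the sample position and include dark and dye-free controls. Exposures will be long, because the known aggregates have an apparent quantum yield far under 1%.

**Calculation.** Moles of incident photons equal Ptλ/0.1196, with power P in watts, time t in seconds and wavelength λ in metres. The apparent quantum yield is twice the moles of hydrogen divided by the moles of photons. Undetectable amounts will be reported as upper limits.

**Comparison.** We will overlay the yields on the fraction of light absorbed by the same formulation, measured with an integrating sphere. The wavelength series will begin once an aggregated sample has produced hydrogen under white light.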